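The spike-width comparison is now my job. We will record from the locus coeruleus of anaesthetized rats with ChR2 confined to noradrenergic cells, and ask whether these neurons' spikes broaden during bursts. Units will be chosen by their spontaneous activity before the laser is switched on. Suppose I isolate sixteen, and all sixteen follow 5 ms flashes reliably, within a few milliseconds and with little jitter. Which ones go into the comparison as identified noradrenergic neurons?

I need to think about what a brief flash could get wrong. In rat locus coeruleus, some opsin-expressing neurons respond slowly, probably because their photocurrents are small, and a latency cutoff throws them out. That matters when a recording contains units that fail the brief test. Those are the occasions for trying pulses of up to a second and, since labs get differing results, checking that such pulses excite only labelled cells.

Would I have any failures to explain? Sixteen isolated and sixteen passing leaves none. Nor would the light have filtered my sample beforehand, because I am choosing units with the laser off. Whatever makes some neurons slow, none of these sixteen would be among them.

Reliable, prompt, tightly timed spikes are good positive evidence of tagging, so the ordinary criteria settle the identity of every unit in this set. I will label all sixteen as tagged on the 5 ms test and compare each one's spike widths within and outside bursts.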